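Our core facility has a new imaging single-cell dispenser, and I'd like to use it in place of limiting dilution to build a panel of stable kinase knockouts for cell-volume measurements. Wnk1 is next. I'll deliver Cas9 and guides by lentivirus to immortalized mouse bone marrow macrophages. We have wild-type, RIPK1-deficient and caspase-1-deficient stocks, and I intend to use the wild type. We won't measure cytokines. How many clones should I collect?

Change the parent first. Wnk1-null clones aren't recovered from these macrophages when the NLRP3 inflammasome is intact, and a dispenser leaves that pathway in place. Losing NLRP3, ASC or caspase-1 lifts the barrier, whereas losing RIPK1 does not.

Your volume assay can do without the inflammasome, so transduce the caspase-1-deficient stock and dispense enough cells to obtain 18–36 clones. Around a fifth should be null. Verify them by sequencing and immunoblotting, and use the same caspase-1-deficient parent with a control guide as your comparison.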